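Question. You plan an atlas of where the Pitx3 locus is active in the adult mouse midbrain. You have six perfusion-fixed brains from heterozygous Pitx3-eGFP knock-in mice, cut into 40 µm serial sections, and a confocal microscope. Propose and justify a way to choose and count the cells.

Model answer. The natural choice, GFP, would make one marker the whole counting rule. That causes overcounts when the marker stands for a narrower group than it really detects, as when primers intended for one diatom genus pick up a second in polar seas. A dopamine reference would be vulnerable: Pitx3-eGFP includes transporter-low neurons, about half non-dopaminergic, which dissociation and sorting can enrich from a tenth to a majority. It would need another identifier and comparison with tissue.

This atlas, however, makes no inference from marker to cell type. A non-dopaminergic neuron with an active Pitx3 locus belongs in it, and nothing is dissociated. Use GFP alone, sample sections systematically across the whole midbrain, count stereologically, and report the distribution of Pitx3-reporter-positive cells.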